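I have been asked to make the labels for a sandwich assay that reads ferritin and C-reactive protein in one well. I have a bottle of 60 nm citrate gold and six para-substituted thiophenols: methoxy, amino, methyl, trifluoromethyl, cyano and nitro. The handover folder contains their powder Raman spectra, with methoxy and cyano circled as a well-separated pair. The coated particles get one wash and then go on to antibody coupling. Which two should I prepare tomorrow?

The spectra cannot tell me whether the gold will survive that wash. Only charge holds these particles apart, and I am about to replace their citrate with thiol. How much charge remains follows the substituent's Hammett constant, with electron withdrawal preserving more. Greater binding as thiolate might explain this, though that is unproven.

So I sort by σp first: nitro 0.78, cyano 0.66, trifluoromethyl 0.54, methyl −0.17, methoxy −0.27, amino −0.66. Trouble starts around −0.2. Methoxy would probably cost me most of the batch at the spin, and amino should precipitate it quickly, however water-friendly it looks. Methyl is uncomfortably close.

Now I can use the spectra. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ are easily resolved, so they are my pair. Trifluoromethyl is the reserve, once I have checked single-tag spectra for overlap with nitro.

For each fresh batch, I will bring 1 mL of gold, containing 2.6 × 10¹⁰ particles, to 2 mM borate at pH 8.5. I will add 2 µL of 2 mM reporter in acetonitrile, including dithiobis(succinimidyl propionate) during coating because I want covalent antibody attachment. After vortexing, the tubes rotate for five minutes at room temperature. They then spin for ten minutes at roughly 5,500 rpm, adjusted for our rotor, and each pellet goes back into 1 mL of 2 mM borate. An uncoated tube gets identical handling.

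I will judge them after resuspension. I want red liquid that matches the control's absorbance near 539 nm, with a zeta potential close to the uncoated value of about −50 mV. Violet liquid or black sediment means failure. Sizing alone would miss settled clumps, and drying for electron microscopy would create new ones.

The trend comes from a small set of compounds under one set of conditions, so these checks happen before I commit any antibody.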